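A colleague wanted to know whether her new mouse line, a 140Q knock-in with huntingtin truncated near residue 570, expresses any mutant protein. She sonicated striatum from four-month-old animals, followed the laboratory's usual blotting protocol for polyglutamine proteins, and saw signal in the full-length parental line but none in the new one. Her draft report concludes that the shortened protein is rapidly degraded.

This blot cannot support that conclusion. Her protocol uses 1C2 and PVDF, and either could produce an empty lane. 1C2 can recognize fragments in full-length knock-ins yet miss the short species in truncated mice, so the parental signal offers little reassurance. PVDF can likewise lose exon 1 huntingtin while retaining longer forms.

She should confirm that the mEM48 epitope is intact, rerun whole lysate on a 4-12% Tris-glycine gel, and transfer everything, stack included, to nitrocellulose. Probing with mEM48, starting at 1:50, can then reveal both soluble protein and aggregates.

The place to look is near 50 kDa, because even an allele this long may show only an exon 1-sized product. On Tris-acetate, that product can approach 100 kDa. She therefore needs an adjacent lane of exon 1 transgenic brain with a similar repeat, which will be much brighter, and a wild-type lane to exclude IgG heavy chain.

These antibody and membrane preferences have not held uniformly across laboratories. She should test them by running her original conditions in parallel.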